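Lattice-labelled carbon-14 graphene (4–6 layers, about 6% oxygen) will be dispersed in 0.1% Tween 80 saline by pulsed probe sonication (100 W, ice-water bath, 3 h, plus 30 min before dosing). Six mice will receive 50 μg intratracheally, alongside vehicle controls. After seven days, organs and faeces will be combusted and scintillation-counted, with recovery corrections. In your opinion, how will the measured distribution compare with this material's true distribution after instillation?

Because the carbon-14 is part of the lattice, the counts follow the graphene itself, with no attached tag to fall off. Combustion converts it to carbon dioxide, avoiding the quenching caused by black particles and coloured tissue, and recovery corrections cover processing losses.

Could three and a half hours of sonication oxidise the material enough to change where it goes? Cavitation does generate radicals and break flakes, but in ice-cooled saline the radical supply is small, and Tween will scavenge much of it. Any added oxygen should sit mainly at the edges of a material that already contains about 6%. Making it behave like graphene oxide would take several times that oxygen content, which normally requires strong chemical oxidants. The mice will still receive insoluble few-layer flakes, handled by macrophage uptake and mucociliary clearance.

The measured distribution should therefore match the true one closely, within counting and animal variation. Expect most retained material in the lungs, a cleared and swallowed fraction in the gut and faeces, and very little in other organs.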